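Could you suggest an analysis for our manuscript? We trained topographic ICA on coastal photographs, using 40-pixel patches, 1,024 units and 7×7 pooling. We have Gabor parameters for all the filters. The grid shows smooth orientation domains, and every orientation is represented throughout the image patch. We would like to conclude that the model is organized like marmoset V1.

Let that conclusion rest on a map in image coordinates. Your grid can represent cortex only if receptive-field position changes smoothly across all of it, and topographic ICA generally manages this only locally. Good coverage cannot help, because scrambled maps have it too.

Discard fits with mean absolute error above 12.5% of the filter's range. Draw the rest as unsmoothed dots at their fitted centers, colored cyclically by orientation, beside your grid figure. Expect the colors to intermingle.

Next, divide orientations into 4, 5 and 6 equal ranges. Histogram each class's M centers into B equal bins, with B near M. From the bin fractions p, compute D = Σ p log(pB), skipping empty bins. Find its percentile among 10,000 uniformly random M-point sets covering the same area.

Typical or low values argue against marmoset-like organization. High values need a further comparison with orientations shuffled over fixed centers, since uneven placement also raises D. Verify sensitivity using synthetic domains with your unit count, field size and realistic scatter. Measure pinwheels only if domains survive.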